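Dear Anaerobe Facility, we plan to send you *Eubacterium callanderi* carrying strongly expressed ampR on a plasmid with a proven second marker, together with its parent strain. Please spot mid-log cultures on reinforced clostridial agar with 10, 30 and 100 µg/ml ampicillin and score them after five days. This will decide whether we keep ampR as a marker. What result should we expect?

Your decision would rest on just one pairing of drug and medium. A gene can fail in one pairing and protect in another, so a negative would settle little.

You may well see no difference between the strains. In the related *E. limosum*, ampR fails on ampicillin agar but works in broth, and on carbenicillin agar at about 15–25 µg/ml. The cause is unknown, so we can only suspect that your species behaves similarly and that you would abandon a useful gene.

To find out before you reject it, we suggest testing ampicillin and carbenicillin separately, on agar and in broth. Your steps could straddle a narrow window, so we would use 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Wherever only the marked strain grows, follow up with fresh transformants, a no-DNA control and a plasmid check.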